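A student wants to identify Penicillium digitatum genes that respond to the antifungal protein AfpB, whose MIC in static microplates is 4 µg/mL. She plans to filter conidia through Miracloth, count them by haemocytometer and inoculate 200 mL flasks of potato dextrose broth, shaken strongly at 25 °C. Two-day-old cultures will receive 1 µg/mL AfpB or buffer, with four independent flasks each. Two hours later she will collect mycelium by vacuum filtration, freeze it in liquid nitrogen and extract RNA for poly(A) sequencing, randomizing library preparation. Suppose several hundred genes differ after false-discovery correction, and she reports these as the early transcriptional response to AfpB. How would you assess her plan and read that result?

The first thing we might question is the dose. A microplate MIC usually describes a small number of germinating conidia, whereas these flasks hold two days of mycelial growth. AfpB is cationic and can bind cell walls, broth components and glass, while strong shaking could remove some at the air-liquid surface. The effective exposure may therefore be well below the nominal quarter of the MIC. That would make a null result hard to interpret, but losing protein would not itself create hundreds of differences from the buffer controls.

Could we instead be seeing the transcripts of dying fungus? This is unlikely to dominate after two hours at a low dose with so much biomass. Any wall or membrane stress that AfpB causes is also part of the response she wants. Nor is one microgram of protein per millilitre a meaningful nutrient supplement in potato dextrose broth.

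Now we can follow the handling. Miracloth removes hyphal fragments two days before treatment, so it should affect both groups alike. Shaken mycelium may form pellets with oxygen-poor, less exposed interiors, but these develop before the flasks are treated and would mainly dilute the signal. Vacuum filtration can cause brief drying and stress, yet controls receive the same treatment, and freezing leaves little time for treated cells to react differently. Poly(A) selection suits fungal messenger RNA, and any AfpB carried along should be denatured during extraction before it can bind RNA selectively.

That leaves the wording. Two hours allows secondary regulation, so the list will mix immediate and downstream effects. Calling it an early response accommodates both, without claiming that these genes are direct targets or explain killing.

I would have her go ahead as planned. I am fairly confident that the result can be read as the early transcriptional response of established mycelium to AfpB at this dose, with little risk that handling accounts for it.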